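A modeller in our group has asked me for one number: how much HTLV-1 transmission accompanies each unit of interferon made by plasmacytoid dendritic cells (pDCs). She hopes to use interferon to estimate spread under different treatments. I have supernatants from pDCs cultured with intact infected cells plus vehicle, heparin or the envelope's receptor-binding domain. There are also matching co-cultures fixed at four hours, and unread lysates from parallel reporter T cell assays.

Most people would treat both reagents as attachment blockers and fit one line relating interferon to transmission. That assumes the two outcomes fall together. I expect that with the receptor-binding domain, but these infected cells carry their virus in a surface matrix. Heparin probably cannot compete there, and its long chains may link the matrix to pDCs. Contacts and interferon can then rise with no detectable change in transmission, so her model would infer extra spread that never happened.

I will calculate three separate treated-to-vehicle ratios, matched by experiment, donor and infected line. Interferon will come from the supernatants and transmission from the reporter lysates. Contact frequency will come from imaging the fixed cells, as conjugates / (conjugates + single pDCs + single infected cells).

The heparin effect rests on little evidence, so I cannot borrow a fold change. I will request a dose series and a soluble TLR7 agonist control for altered responsiveness. If sensing rises while transmission holds steady, she needs separate parameters for the two, each measured under each treatment.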